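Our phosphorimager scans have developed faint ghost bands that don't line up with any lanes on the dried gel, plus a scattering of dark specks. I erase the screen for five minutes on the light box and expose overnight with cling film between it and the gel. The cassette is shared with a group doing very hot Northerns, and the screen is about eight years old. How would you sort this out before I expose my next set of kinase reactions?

The ghosts are most likely leftover images from the hot Northerns, since five minutes may not erase a strong exposure. The specks could be radioactive contamination, dust or wear.

1. Erase for 30 minutes and scan immediately. If ghosts remain, erase for another hour or more, and check the light box bulbs.
2. Once it scans clean, leave the screen overnight in the empty cassette and rescan. Marks that return suggest contamination, although a badly overexposed image can also creep back. That fades with repeated erasing.
3. Survey the screen and cassette with a Geiger counter and wipe test the cassette. Clean the screen with the maker's recommended cleaner and a lint-free cloth, decontaminate the cassette under your local rules, and repeat the overnight blank.
4. If specks survive cleaning, scan with the screen rotated, if it fits. Those fixed relative to the scanner mean dirty glass or optics. Those that follow the screen and appear straight after erasing suggest damage.

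Replace the screen only if permanent marks overlap your lanes, as age alone doesn't condemn it. If time is short, borrow a screen and cassette or use film. From now on, erase just before each exposure, use fresh wrap over a fully dry gel, and get your own cassette if you can.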